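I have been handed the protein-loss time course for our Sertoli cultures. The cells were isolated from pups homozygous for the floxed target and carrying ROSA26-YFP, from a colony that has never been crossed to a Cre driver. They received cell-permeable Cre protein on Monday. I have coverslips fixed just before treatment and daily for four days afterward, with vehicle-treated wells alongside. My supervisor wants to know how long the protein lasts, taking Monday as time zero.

My first question is whether anything could have recombined before Monday. With inherited AMH-Cre, that would matter. It is usually cited at E14–15, yet it can label essentially all Sertoli cells by E12.5, about a day before the protein goes. Labs report mixed timings, so with that line I would check earlier embryos myself.

These pups had no driver, though. The only Cre their cells have met came from our pipette, so Monday is a true starting point and I need no earlier samples.

I will stain all coverslips together for YFP, the target and an independent Sertoli marker, checking that pretreatment and vehicle wells lack YFP. For each day, I will calculate the fraction of Sertoli cells with YFP and the fraction of those lacking the protein. Vehicle wells will show whether culture alone lowers expression, and PCR will confirm target excision.

Then I will report loss as falling between the last day with protein and the first day without it, counted from Cre addition.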